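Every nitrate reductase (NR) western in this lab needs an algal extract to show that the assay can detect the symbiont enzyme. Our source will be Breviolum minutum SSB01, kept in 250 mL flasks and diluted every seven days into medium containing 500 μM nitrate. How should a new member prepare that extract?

1. Begin four days ahead. Cells taken straight from the stock give an unreliable band or none, even in exponential phase, so their lane cannot tell you whether the assay worked.
2. Wash the cells into nitrogen-free f/2, leave them for four days, and then add 500 μM nitrate. This is the key step, and it gives reproducible bands in SSB01. Whether simply refreshing the nitrate would do as well has not been directly tested.
3. Leave out ammonium, because an equal mixture of ammonium and nitrate barely raises NR.
4. Induce at 150 μmol photons per square metre per second, because cells kept dark give less signal.
5. Collect at three and six hours, straight from the nitrate medium. Six hours without nitrate is enough to lose the band.
6. Extract and blot equal protein, including purified plant NR and a cytochrome f loading control. Failure of either points to a technical fault that needs fixing.
7. Confirm the band near 110 kDa, and use this induced extract as your positive control.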